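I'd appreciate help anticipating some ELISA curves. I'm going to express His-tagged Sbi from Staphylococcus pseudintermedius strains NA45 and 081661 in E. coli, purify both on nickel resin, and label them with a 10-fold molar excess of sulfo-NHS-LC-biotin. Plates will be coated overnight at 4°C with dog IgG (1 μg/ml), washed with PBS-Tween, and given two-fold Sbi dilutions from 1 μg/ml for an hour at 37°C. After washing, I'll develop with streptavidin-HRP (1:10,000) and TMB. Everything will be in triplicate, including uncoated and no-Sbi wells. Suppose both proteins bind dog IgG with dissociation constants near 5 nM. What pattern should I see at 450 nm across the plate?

Taking Sbi as roughly 50 kDa, 1 μg/ml is about 20 nM, or four times the assumed dissociation constant. Simple binding then gives approximate occupancies of 80, 67, 50, 33, 20, 11, 6 and 3% over eight two-fold steps. The coated IgG amounts to at most about 7 nM in an equal well volume, and only part will be adsorbed and accessible, so depletion should shift the curve only modestly.

Biotinylation could modify lysines at the binding surface, but a tenfold reagent excess usually attaches only a few biotins among many lysines, making wholesale inactivation unlikely. Some Sbi will also dissociate during washing and streptavidin incubation, although low-nanomolar binding ordinarily leaves ample material for enzymatic detection.

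Both proteins should therefore give similar, dose-dependent curves after the TMB is stopped with acid. Absorbance at 450 nm should be highest and beginning to level off at 1 μg/ml, reach half of its saturating value at roughly 0.25 μg/ml, and approximately halve with each step at the dilute end. Uncoated and no-Sbi wells should stay near background. A full upper plateau is unlikely in this range, and a modest height difference between the strains could simply reflect unequal biotin incorporation.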